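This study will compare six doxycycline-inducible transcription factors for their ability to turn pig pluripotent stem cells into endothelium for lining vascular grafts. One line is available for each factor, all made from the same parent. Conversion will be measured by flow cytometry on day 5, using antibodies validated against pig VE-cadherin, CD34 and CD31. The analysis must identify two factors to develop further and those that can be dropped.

No factor will be ranked until both base medium and replating have been tested. In human pluripotent cells, either choice can change a factor's endothelial score severalfold, so a single culture routine can make a capable factor look weak. Whether pig cells respond similarly is unknown, and the following comparison will check it.

**Conditions.** One batch of each line will be divided among LaSR basal, mTeSR and plain DMEM/F12 without insulin. In each medium, half the cultures will stay in their wells and half will be replated on day 2. All six conditions will have uninduced controls. Added growth factors and prior maintenance medium will be held constant.

**Handling.** Our starting method, borrowed from human cultures, will be Accutase for five minutes at 37°C, followed by seeding at 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632. We will record what share of each harvest is reseeded.

**Measurements.** On day 5, we will count cells and report each marker separately beside its uninduced control, since a culture can gain one marker while lacking another. Yield will be the total count multiplied by the positive fraction, divided by the share reseeded where applicable.

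**Comparisons.** We will compare media within each handling method, and handling methods within each medium. A rise in percentage with no rise in positive cell number will be reported as a gain in purity only.

**Low scores.** Where no condition helps, we will verify that the transgene is expressed. Expressed factors that still score poorly will be tried at other densities, with longer induction, and with FGF2, starting at 25 ng/mL from day 2.

**Decision.** A factor will be dropped if it remains low through these changes despite confirmed expression. The rest will be ranked under their own best conditions, and the leading two will advance with those conditions as their protocols.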